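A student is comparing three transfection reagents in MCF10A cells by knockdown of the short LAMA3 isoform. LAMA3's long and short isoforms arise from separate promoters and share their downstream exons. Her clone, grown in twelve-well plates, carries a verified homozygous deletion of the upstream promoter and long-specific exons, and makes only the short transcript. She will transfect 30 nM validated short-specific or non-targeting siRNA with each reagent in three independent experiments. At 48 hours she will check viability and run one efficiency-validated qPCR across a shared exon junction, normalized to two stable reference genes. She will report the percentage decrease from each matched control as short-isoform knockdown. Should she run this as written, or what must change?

Her qPCR will count every transcript containing the shared junction, while her claim concerns only the short isoform. In ordinary MCF10A cells that gap would bother me, because untouched long transcript would dilute the apparent knockdown. Here, though, both copies of the upstream promoter and the long-specific exons are gone, and the clone makes only the short transcript. There is nothing else for that junction to pool, so isoform-specific primers would measure the same population.

Next I ask whether the signal could fall without silencing. A harsh reagent could reduce cell number or alter LAMA3 expression through stress. But each reagent has its own non-targeting control at the same 30 nM, which accounts for effects of the delivery chemistry, and two stable reference genes handle differences in RNA input. Her viability check will show whether good knockdown comes at the cost of dying cells.

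Could silencing happen without the signal falling? Cleaved RNA can sometimes persist and amplify downstream of the cut, but such fragments are usually degraded quickly, and the siRNA and amplicon are identical across groups. I see no reason for that to reorder the reagents. Long-lived laminin protein is irrelevant to an mRNA readout, and 48 hours is a sensible time to sample.

Finally, I consider the step from cycle numbers to a comparison. Validated efficiency supports converting normalized values into a percentage decrease, and twelve-well plates should give plenty of RNA. Three independent experiments may not separate nearly identical reagents, but should reveal differences large enough to matter. Any peculiarity of the clone is shared by all three arms.

I am confident she should run this as written. In this clone, the percentage decrease from each matched control is a valid measure of short-isoform mRNA knockdown.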